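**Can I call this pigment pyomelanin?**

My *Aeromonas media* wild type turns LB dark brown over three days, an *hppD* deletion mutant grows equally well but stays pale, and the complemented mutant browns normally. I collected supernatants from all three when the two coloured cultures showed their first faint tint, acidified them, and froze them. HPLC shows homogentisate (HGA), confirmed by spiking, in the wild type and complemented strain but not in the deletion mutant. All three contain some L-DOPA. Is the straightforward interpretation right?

**Best answer**

Yes, your results support pyomelanin, and you can write them up that way.

A missing HGA peak deserves suspicion when the sample comes from broth that has been browning for a while. The free compound may be mostly spent within about half a day, even as the pigment keeps deepening, and a producer can then look like a nonproducer. You collected at the first tint and preserved the samples, so that problem does not arise. Your two positive cultures also show that HGA was detectable at that time and survived your handling.

Read the comparison as you normally would. Removing *hppD* eliminated both the precursor and the colour without impairing growth, and putting it back recovered both. That is the strongest test linking HGA to the pigment. L-DOPA is present in the pale mutant too, so it gives you no reason to propose DOPA-melanin.

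Show the three traces at 290 nm with the standard, the spiked sample and photographs of the cultures. State when you collected the supernatants. You do not need to resample.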